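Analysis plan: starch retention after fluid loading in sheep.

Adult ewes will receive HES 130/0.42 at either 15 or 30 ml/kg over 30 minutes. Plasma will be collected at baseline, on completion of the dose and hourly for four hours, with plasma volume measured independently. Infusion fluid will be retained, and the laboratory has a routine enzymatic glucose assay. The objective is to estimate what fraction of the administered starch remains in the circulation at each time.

The conventional analysis reads enzymatic glucose from hydrolyzed HES against infusate standards, which would understate retention from the first measurement. It counts only unsubstituted glucose, whose share falls as the circulating polymer's degree of substitution (DS) rises. Cleavage and elimination proceed during dosing, and most of the rise is expected before dosing ends. We will therefore treat the completion sample as already altered.

1. Plasma and infusate standards will undergo identical hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization.
2. Each hydrolysate will be split to measure unsubstituted glucose (U) enzymatically and total glucose (T) with o-toluidine.
3. The infusate's U/T will be checked against 1 − DS₀, nominally 0.58 for a starting substitution of 0.42.
4. Assay agreement will be assessed in ice-cold baseline plasma spiked with infusate and processed at once. Completion samples will never serve as agreement controls or scaling anchors.
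5. All reported concentrations, including the peak, will come from o-toluidine. The retained fraction will equal concentration multiplied by plasma volume, divided by dose.
6. DS will be calculated as 1 − U/T, before either value is converted to HES. The corresponding o-toluidine to enzymatic concentration ratio is (1 − DS₀)/(1 − DS).
7. Within each dose, one contrast will compare infusate with the completion sample, and another will test subsequent drift. Draws at 10 and 20 minutes into the infusion will be added to locate the onset.

We anticipate an o-toluidine excess of roughly 15–30%, present at completion and persisting for four hours. This expectation derives from sparse evidence on one product in pigs. Sheep may differ, so it will not be applied as a correction factor. A gap found after dosing but absent from spikes will support polymer change, whereas its match to the calculated DS is merely arithmetic.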